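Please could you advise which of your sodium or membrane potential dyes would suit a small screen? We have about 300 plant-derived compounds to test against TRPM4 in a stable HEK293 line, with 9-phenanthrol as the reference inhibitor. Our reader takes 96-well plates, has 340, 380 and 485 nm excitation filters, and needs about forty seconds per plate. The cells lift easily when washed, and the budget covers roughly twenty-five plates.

I'd choose the membrane potential dye DiBAC4(3). It suits your 485 nm filter, with emission near 520 nm, needs no washing, and responds slowly enough for forty-second reads. SBFI matches your 340/380 filters but is dim and normally needs washing, so save it for confirming hits. Faster no-wash potential kits are preferable if you can borrow a reader with injectors and suitable filters.

Seed about 50,000 cells per well on poly-D-lysine the day before. Gently replace the medium with serum-free buffer containing 2 to 5 µM dye and equilibrate for 30 minutes. Read, add compounds at 10 µM, and read again after 15 minutes. Then activate TRPM4 with ionomycin, titrated around 1 µM, and follow for ten minutes. Keep dye concentration and temperature constant throughout.

Include eight vehicle and eight 9-phenanthrol wells (100 µM) per plate. Allow four plates for optimisation, aiming for Z′ above 0.5, and eight for screening in duplicate, leaving thirteen for dose responses and counterscreens.

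Many plant compounds fluoresce, quench or interact with the dye, which the read before ionomycin will help flag. Retest hits in parental HEK293 cells depolarised with potassium to expose artefacts. Check 9-phenanthrol for interference with DiBAC4(3) too. Leave it out of any SBFI confirmation, because its fluorescence overlaps SBFI's and it may not wash out fully. Use TRPM4 knockdown or the parental cells as your reference there.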